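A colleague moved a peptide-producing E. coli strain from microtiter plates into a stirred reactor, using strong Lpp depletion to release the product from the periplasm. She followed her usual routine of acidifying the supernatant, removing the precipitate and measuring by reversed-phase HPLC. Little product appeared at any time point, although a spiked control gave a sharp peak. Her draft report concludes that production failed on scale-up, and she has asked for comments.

The conclusion is premature, because this preparation can overlook nearly all the extracellular product in such a culture. Strong depletion causes shedding of outer membrane vesicles, which probably hold the peptide in a form that acid does not extract. Her spike shows only that free peptide is detectable. Her plate experience does not transfer either, possibly because extra magnesium and calcium in reactor medium stabilize vesicles.

The essential revision is to quantify whole supernatant after detergent treatment. She should pellet cells at each time point and set the liquid aside without acid precipitation, filtration or ultracentrifugation, any of which may discard vesicles. She should heat it in SDS sample buffer and run several dilutions by Tricine SDS-PAGE, for example on a 10–20% gradient. Each gel should include a dilution series of purified peptide, with a preinduction sample to reveal host proteins at the same position.

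Following Coomassie staining, she should quantify the intact band alone, at loadings within the standards' linear range. Band mass in micrograms over original supernatant volume in microliters equals g/L of supernatant. Multiplying by the liquid volume fraction converts this to a broth titer.

The same early, middle and late samples should then be measured by HPLC, which is acceptable only if it matches within replicate error at every stage. A clear band with a negligible peak suggests failed recovery, and the gel estimate should be reported, backed by immunoblot or mass spectrometry if identity is uncertain. Changes of medium, scale or knockdown require a fresh comparison, as do alternative extractants such as urea.

She can investigate the cause by blotting supernatant for OmpA against an undepleted control and estimating lysis from extracellular DNA. High OmpA with little lysis suggests vesicles, which electron microscopy can verify.

The report should acknowledge that densitometry is less precise, that gel titer may exceed purified yield, and that enclosure remains an inference from one peptide in one host.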